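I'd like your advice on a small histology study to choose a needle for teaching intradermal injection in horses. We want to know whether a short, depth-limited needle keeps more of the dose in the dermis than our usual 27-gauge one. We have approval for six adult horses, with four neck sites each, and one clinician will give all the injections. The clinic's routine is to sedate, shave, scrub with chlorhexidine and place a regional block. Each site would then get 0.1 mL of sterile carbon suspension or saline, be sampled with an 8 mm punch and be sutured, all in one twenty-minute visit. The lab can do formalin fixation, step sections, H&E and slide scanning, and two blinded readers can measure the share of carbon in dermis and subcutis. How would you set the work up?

Comparing the needles within each horse suits this question, and most of your routine can stay. Carbon is insoluble, survives processing and will hardly be cleared in twenty minutes. Melanin is unlikely to confuse the readers, since it lies mainly in epidermis and follicles, whereas injected carbon pools between collagen bundles. That leaves saline sites with little to tell you. Anaesthetic infiltrated beneath a bleb could distort the layers, but a regional block placed away from the sites should not.

My main concern is whether the misplaced carbon will reach the slide. Equine neck dermis is tough and the tissue beneath it is loose, so a punch core can come away with very little subcutis. Suspension delivered too deeply can also spread along that loose plane. An injection that went half into subcutis could then score as almost entirely dermal, because the other half stayed in the horse. Both needles would look excellent even if one were clearly better, and neither step sections nor blinding would recover the difference. I can't say how often this would happen, but it would selectively hide the failures you want to count.

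I would give carbon at all four sites, two per needle, with positions randomized within each horse. Take each punch down to the superficial fascia and cut the base free with scissors without pulling on the core, checking the wound bed for black staining before suturing. Staining there, or carbon at a subcutaneous margin, should count as leakage, with that site's dermal share treated as a likely overestimate. Then process and read as planned, and report the six paired differences between needles alongside the leakage counts, bearing in mind that six horses will reliably reveal only a fairly large advantage.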